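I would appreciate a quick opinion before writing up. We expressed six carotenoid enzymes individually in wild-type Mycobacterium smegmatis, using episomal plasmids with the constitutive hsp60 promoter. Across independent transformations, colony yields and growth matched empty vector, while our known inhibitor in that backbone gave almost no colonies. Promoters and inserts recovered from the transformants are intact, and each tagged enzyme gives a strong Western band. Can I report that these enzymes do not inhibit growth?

Yes, you can. Normal growth can mislead when a gene is induced from a TetR-repressed promoter, because leftover repression may keep its protein too scarce to act. Such constructs need retesting in a host without the repressor. Your hsp60 plasmids already express constitutively, with no TetR to remove, so that concern does not arise.

Go ahead with the ordinary comparison. Present transformation yields and growth relative to empty vector, show the replicate variation and the blots, and report all six enzymes as non-inhibitory at the expression achieved.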